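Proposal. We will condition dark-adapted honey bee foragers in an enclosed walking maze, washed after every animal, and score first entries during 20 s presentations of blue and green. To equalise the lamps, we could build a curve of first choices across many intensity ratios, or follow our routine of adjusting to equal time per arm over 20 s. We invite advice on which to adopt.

Review. Scent left by earlier bees is the obvious objection, and the washing answers it.

A subtler issue is that time per arm folds together choosing and remaining, and so could look even while the two were biased in opposite directions. This requires one light to hold animals enough longer that dimming it costs it the first choice. That is probably what happens to UV, which only about a third of bees enter first after a time match.

Your pair, however, is blue and green. In confined, dark-adapted foragers, these colours matched on time are also balanced in first choice and throughout the trial. The extra curve would buy little, so use your routine time match and proceed to conditioning.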